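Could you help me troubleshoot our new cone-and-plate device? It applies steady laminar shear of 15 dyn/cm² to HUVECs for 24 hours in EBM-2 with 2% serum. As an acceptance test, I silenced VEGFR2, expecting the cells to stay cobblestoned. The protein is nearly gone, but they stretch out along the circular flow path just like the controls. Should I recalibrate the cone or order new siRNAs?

Change the liquid under the cone first. HUVECs in EBM-2 with 2% serum align and elongate despite VEGFR2 knockdown, whereas in M199 the knockdown impairs both responses. A sound device and a good siRNA could therefore fail your test.

1. Plate control, VEGFR2 and Tie-2 knockdown cells from one donor on fibronectin at 100,000 cells/cm², and grow them for 48 hours.
2. Four hours before starting the cone, divide each group between M199 and EBM-2, both with 2% serum and antibiotics.
3. Run your usual program, and repeat with other donors.
4. Fit ellipses to over 500 VE-cadherin outlines from at least five fields per dish. Record the major-to-minor axis ratio and the fractions parallel and perpendicular to the local flow.
5. Test the interaction between medium and knockdown, with dishes as replicates.

Tie-2 knockdown makes a better acceptance test because it suppresses both responses in either medium, although a few of those cells may detach in low-serum M199. Evidence for the medium effect comes from one laboratory, so let this pilot establish its size on your device.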